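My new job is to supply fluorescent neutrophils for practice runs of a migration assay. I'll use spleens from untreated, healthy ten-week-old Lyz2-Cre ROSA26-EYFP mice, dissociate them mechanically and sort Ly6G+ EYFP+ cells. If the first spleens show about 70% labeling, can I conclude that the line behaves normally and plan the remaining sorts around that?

I'd be carrying a labeling rate from one set of samples to another, which fails when coverage shifts with place or time. A reporter for activated heart fibroblasts, for instance, catches most of them late after injury but few early on, probably through lag. Lyz2-Cre has its own unexplained gap: in mammary tumors it can mark only about 20% of neutrophils. Labs disagree on that, so tumor work would call for its own check.

But nothing shifts between my samples. Every one is a healthy spleen, where 60–80% is the usual range. I can call 70% normal, estimate yield as live neutrophils × 0.7 × sort recovery, and book the sorts.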